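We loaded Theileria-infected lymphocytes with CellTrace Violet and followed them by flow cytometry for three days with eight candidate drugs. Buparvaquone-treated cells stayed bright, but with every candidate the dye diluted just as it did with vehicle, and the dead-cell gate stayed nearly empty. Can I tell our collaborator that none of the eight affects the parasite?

Your panel has no parasite channel. Dye dilution and dead-cell staining both describe the lymphocyte, which can divide normally for days even when its parasite load falls about as far as with buparvaquone. Tell your collaborator that activity is still undetermined.

Spin cells from all eight treatments and both controls onto slides, stain with DAPI and a parasite nuclear marker, and count parasite nuclei in at least 50 cells per condition in three experiments. Judge each drug by 1 − (treated nuclei per cell / vehicle nuclei per cell) against control variation, whatever its division profile.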